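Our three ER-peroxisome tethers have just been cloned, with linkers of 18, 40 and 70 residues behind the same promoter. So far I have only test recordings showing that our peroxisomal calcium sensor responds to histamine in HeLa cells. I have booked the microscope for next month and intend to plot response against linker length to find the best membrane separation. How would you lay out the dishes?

Use eight conditions: your three tethers and a control that cannot bridge, each with ACBD5 intact and silenced. With endogenous contacts in place, tethers may look alike even though only some could rescue their loss.

Add siRNA at minus 72 hours and DNA at minus 24. Check silencing by western blot, and track unstimulated peroxisomes, which should move faster once detached. Record ER release with 100 µM histamine in calcium-free medium, then entry with 1 mM calcium after recovery. Keep starting and peak ratios as well as their difference, and run cytosolic sensor dishes in parallel.

Photograph the tether in every cell. A shared promoter does not stop linkers from changing targeting or shifting peroxisomes toward the nucleus, so compare within a common range of on-organelle fluorescence and nuclear distance. Then test whether silencing changes the differences between tethers, counting each independent transfection once.

Evidence for this design is limited, so size it with a pilot. Label your plot by construct. Reading it as separation requires gaps measured by electron microscopy, with localization, contact extent and cytosolic responses comparable.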